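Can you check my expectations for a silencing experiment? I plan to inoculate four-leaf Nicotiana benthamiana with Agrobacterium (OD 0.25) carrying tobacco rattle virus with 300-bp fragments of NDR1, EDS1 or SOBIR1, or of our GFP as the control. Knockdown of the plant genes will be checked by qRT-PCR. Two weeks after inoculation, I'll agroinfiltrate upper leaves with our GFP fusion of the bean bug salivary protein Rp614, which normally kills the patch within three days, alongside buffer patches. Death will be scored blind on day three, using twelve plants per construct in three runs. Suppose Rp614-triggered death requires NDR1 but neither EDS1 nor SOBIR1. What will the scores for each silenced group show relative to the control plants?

I need to ask whether every group will actually make the protein. Silencing NDR1, EDS1 or SOBIR1 could alter transient expression, but weakening these defence genes is unlikely to reduce it enough to prevent death, and a blot would check that.

The control is different. Its virus carries a fragment of the same GFP used in the fusion. After two weeks, the upper leaves will contain abundant GFP small RNAs, generated from the replicating virus without any need for a GFP transgene. These will target the incoming GFP-Rp614 transcript and should strongly suppress the whole protein. Neither the buffer patches nor qRT-PCR of the plant genes would reveal this.

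So I expect little or no death in the controls. NDR1-silenced plants will also show little death, because signalling is blocked, and will look similar to the controls, or somewhat worse if knockdown is incomplete. EDS1- and SOBIR1-silenced patches will die normally and score well above the controls, falsely suggesting that those genes suppress death while hiding the NDR1 requirement.

I would use an unrelated control insert, such as a GUS fragment, and confirm fusion accumulation in every group before necrosis. Then only NDR1 silencing should lower the score.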